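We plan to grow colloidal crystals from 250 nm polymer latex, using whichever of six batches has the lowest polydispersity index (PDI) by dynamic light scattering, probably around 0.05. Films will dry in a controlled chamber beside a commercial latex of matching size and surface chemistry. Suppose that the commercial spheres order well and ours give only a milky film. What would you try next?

Most people would adjust the drying rate, but good order in the neighbouring film would make that a poor first suspect. I would revisit the selection, which treats one brightness-weighted number as proof that the particles are alike. Any measurement ruled by its strongest contributors can overlook a weak subpopulation, however reproducibly it reads.

Small secondary particles in your latex would scatter little light, yet could disrupt packing. Meanwhile, a few clumps could spoil the score of your best batch. Such weighting is probably why polymer vesicles can be broadly distributed at a PDI below 0.1, and why 0.08 against 0.13 can point to the wrong batch. For latex this is only a suspicion, but you could waste weeks coating with unsuitable material.

Treat both the uniformity and the order of your six batches as unknown, and don't convert √PDI into a width. Image them all by transmission electron microscopy, using cryo conditions if the polymer is soft, and measure several hundred particles each. If accessible, add small-angle X-ray scattering on dilute samples, fitted as solid spheres with instrumental smearing included. If I am right, your chosen batch should show a wide spread or a second population. Then coat again with the single-population batch whose relative radius spread is smallest.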